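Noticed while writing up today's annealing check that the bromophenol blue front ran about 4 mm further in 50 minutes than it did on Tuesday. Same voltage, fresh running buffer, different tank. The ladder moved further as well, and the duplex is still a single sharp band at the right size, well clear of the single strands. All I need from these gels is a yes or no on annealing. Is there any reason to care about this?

No, there's no reason to care. The ladder moved along with the dye, and the duplex is sharp, the right size and well separated from the single strands, so the annealing worked.

The different tank is the likely explanation. The same voltage can give a slightly different field or gel temperature in another apparatus, and fresh buffer can change things a little too. Since you read each gel against its own ladder and single strands, that doesn't affect your answer.

Note which tank you used, record it as annealed and carry on. If you'd like the gels to match for a figure, stop them when the dye reaches the same position instead of at 50 minutes.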